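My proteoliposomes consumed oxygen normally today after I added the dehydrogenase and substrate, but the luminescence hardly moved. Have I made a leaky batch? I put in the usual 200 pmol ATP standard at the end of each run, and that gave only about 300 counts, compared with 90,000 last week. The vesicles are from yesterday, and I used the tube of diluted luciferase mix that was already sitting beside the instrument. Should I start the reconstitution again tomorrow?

No, hold off on the reconstitution, because it's the ATP detection that has failed. Your standard gave 300 times less light than last week, and it doesn't depend on the vesicles being sealed. The likely culprit is that diluted luciferase mix, which loses activity when left warm or in the light.

Thaw or make fresh reagent and add 200 pmol of freshly diluted ATP in assay buffer alone. If you get something near 90,000 counts, repeat with vesicles and the other components present, then rerun the experiment. Yesterday's vesicles should still be usable if they've been kept at 4 °C, so try today if you can.

If fresh reagent is also dim in buffer, check the instrument's gain, integration time and tube position, then confirm that the buffer contains magnesium and is around pH 7.5 to 8. If the standard fails only after respiration has been running, the sample has probably used up its oxygen, which luciferase also needs. Shaking in air should restore the light, and using fewer vesicles will prevent it.

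Leakiness is only worth investigating if the standard recovers and synthesis stays flat, in which case check the gradient by ACMA quenching. In future, freeze the reagent in dark, single-use aliquots and read a standard before your first sample.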